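Gating on the surface proteins CD25 and CD127 is supposed to separate conventional from regulatory T cells. Cells bearing both are mostly conventional in blood. In breast tumors they can look regulatory, possibly because they are converting, so the blood rule exaggerates kinship between the lineages.

I also read about G42, a mouse line that labels fast-firing inhibitory neurons in neocortex. In piriform cortex it labels slower cells, and borrowed expectations fail. In both cases, a label's meaning depends on where it was established.

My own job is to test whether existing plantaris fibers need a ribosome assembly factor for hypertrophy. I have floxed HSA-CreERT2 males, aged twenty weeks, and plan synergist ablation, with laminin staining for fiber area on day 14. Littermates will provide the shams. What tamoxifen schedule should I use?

I too am exporting a label. Resting muscle is my blood or neocortex, and overloaded muscle is the unfamiliar territory, where satellite cell progeny start expressing skeletal actin. Harming them would exaggerate the fibers' requirement. Reclassifying cells afterwards won't reverse that, so I must control timing.

The driver is safely fiber-specific only during satellite cell quiescence; dosing under overload seems to reach the progeny, probably before fusion. I'll inject on days −18 to −14 and never afterwards. Because other labs' findings conflict, I'll test sorted differentiating myogenic cells for recombination on day 5. I'll confirm deletion in unoperated muscle, and use in situ hybridization to measure whatever expression fusion brings back.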